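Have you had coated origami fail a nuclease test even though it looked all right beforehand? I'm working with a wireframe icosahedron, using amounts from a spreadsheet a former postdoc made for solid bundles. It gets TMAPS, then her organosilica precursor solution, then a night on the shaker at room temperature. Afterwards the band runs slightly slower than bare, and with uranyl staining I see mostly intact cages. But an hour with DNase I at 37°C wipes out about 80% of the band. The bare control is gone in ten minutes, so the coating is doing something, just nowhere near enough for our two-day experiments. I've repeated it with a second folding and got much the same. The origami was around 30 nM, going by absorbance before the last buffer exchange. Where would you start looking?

I'd start with the spreadsheet amounts, since this sounds like a thin, patchy shell. TMAPS alone can slow the band, and uranyl shows cages with or without silica. My suspects, in order, are these:

1. The ratios don't suit your sample. Buffer exchange can lose half the origami, and bundle recipes may not transfer to wireframes. Remeasure afterwards, concentrate toward 100 nM or more, and recalculate per phosphate. Try 0.5, 1 and 2 times her TMAPS ratio against 1, 2 and 4 times her precursor ratio, rejecting anything that aggregates.
2. The silanes have aged or need longer, since bulky ones tend to coat more slowly than TEOS. Use fresh TMAPS and precursor, and compare one, two and four days of growth. If hers is the disulfide silane BTDS, try 125 per nucleobase for four days.
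3. The organosilica is too permeable. Add a second growth step, or replace some with TEOS if the coat needn't degrade later. Even a minority of TEOS may make it uncleavable. That varies between systems, so check that any blend still degrades.

To separate these quickly, run a DNase time course on cages given TMAPS alone, old precursor, fresh precursor or TEOS. If your usual coat matches TMAPS alone, little shell has grown. Rescue by fresh precursor implicates the stock, while rescue only by TEOS implicates the formulation. Check unstained grids too, where well-coated cages should show up.

Also try two days in your real medium, since DNase may be much harsher. If that still fails, fall back on glutaraldehyde-crosslinked oligolysine-PEG.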